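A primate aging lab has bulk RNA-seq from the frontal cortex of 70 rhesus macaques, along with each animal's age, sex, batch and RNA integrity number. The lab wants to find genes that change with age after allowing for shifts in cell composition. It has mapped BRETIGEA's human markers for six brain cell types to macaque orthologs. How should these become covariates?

Bulk expression sums contributions from all cells. For a specific marker, approximately,

expression = cell abundance × expression per cell + noise.

If noise is independent between genes, two markers covary only through abundance. For equally informative markers, their correlation is therefore

r = abundance-driven variance / total variance.

Thus r near 0.1 means each marker mostly reflects something else. An estimator still returns a score, so including all six types unchecked is unsafe.

This gives the first test: calculate the median pairwise Pearson correlation across samples among each type's top 100 markers. Roughly 0.4 or higher is usable, though this cutoff is unvalidated.

Markers tracking one abundance should also be interchangeable. Draw 50 of each type's top 500, or 25 of 250 for oligodendrocyte progenitors (OPCs), estimate composition, repeat 100 times, and correlate the runs. Exclude incoherent, unstable types and add the remaining scores to the age model.

In aged human cortex, expect to drop OPCs and keep the other five. That default is unestablished in macaques, so let both tests decide.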